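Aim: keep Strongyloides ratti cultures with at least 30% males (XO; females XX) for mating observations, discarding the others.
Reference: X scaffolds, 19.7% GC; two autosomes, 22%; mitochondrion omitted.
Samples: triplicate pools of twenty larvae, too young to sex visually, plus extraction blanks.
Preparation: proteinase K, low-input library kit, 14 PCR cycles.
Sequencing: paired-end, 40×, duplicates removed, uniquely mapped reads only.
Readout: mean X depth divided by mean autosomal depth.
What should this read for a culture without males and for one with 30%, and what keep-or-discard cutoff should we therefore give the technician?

Each female contributes two X chromosomes per two sets of autosomes, and each male contributes one. With equal DNA per larva, the ratio is one minus half the male fraction, giving 1.00 without males and 0.85 with 30%. Those figures describe the DNA in the worms, though, and it still has to reach the sequencer in proportion.

Proteinase K digestion should not favour one chromosome, although unequal larval yields add noise. The blanks cover reagent contamination, and omitting the mitochondrion removes its abundant DNA from the calculation.

The fragments then go through low-input preparation and fourteen PCR cycles. Very AT-rich fragments tend to be recovered less efficiently, and the X, at 19.7% GC against 22%, lies further into the range where coverage can fall steeply. Labs have had mixed results on whether such a small gap depresses the ratio. A disadvantage of only 1% per cycle would compound to about 0.87, making an all-female culture look like one with 26% males. I do not know the real size of the bias, but it could plausibly rival the whole signal.

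Removing duplicates cannot restore fragments that were never sequenced, and 40× depth and triplicates would simply reproduce the distortion. Unique mapping may shift the ratio further if the X has a different repeat content. I therefore need a baseline from animals of known sex. Infective third-stage larvae are all female in this species, so they provide one without visual sexing.

Even after correction, sixty larvae give a standard error of about six percentage points at 30% males, or 0.03 in the ratio, so borderline cultures will sometimes fall on the wrong side.

I would first run triplicate pools of twenty infective larvae through the same preparation and analysis, at comparable DNA input. Their mean ratio is what a culture without males should read, and 30% males should read about 0.85 times that. The technician should keep cultures whose mean is at or below 0.85 times the female baseline and discard the rest. A baseline of 1.00 leaves the cutoff at 0.85, whereas 0.90 moves it to 0.765.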